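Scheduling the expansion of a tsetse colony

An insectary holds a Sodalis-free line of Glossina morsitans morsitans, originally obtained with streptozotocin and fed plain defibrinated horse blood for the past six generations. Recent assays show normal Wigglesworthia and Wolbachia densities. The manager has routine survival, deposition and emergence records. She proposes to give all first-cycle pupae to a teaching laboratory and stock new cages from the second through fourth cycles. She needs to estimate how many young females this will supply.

Six generations on plain blood separate these mothers from any contact with the drug. Ordinary colony arithmetic therefore applies, and the first pupae can be given away.

Relying on later cycles fails when the mothers themselves drink streptozotocin at 2.5–20 µg/ml. Their ovaries atrophy and deposition ends after the first cycle, although Wigglesworthia density remains normal. This is why new lines are founded with continuous feeding at only 0.5 µg/ml. The females in this insectary have never been dosed, so that cause of sterility is absent.

For each of cycles two, three and four, multiply the starting number of mated females by the fraction surviving to that cycle and by the recorded larvae per surviving female. Add the three products. Multiply the sum by the fraction of larvae that become adults, and then by about one half to obtain daughters. Use this line's own records, since performance varies among colonies.

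Allocate cages for that number, allowing the customary margin for losses. Continue feeding unmedicated blood and checking for Sodalis every two weeks.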